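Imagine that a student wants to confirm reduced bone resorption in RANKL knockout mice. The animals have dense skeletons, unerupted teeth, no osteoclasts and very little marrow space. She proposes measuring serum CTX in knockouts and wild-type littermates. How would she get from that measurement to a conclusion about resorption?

Osteoclasts release CTX while digesting bone collagen, so with similar clearance, serum levels follow total fragment release. Dense-boned mutants with poorly working osteoclasts can nevertheless have high CTX. These knockouts have no osteoclasts at all. Moreover, both conjectured causes of that mismatch, numerous weak cells and disturbed calcium balance with rickets, would push CTX upwards and could not create a low reading.

She should therefore sample both groups under matching conditions, divide mean knockout CTX by mean wild-type CTX, and read a ratio clearly below one as reduced resorption.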